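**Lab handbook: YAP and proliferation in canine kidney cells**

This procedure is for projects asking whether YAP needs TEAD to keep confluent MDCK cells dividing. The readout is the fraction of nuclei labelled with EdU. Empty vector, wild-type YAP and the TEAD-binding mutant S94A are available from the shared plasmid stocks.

1. Treat an inactive S94A as implicating only the mutated region. In MCF-10A cells it also weakens serum response factor association, and it loses IL6 and mammosphere responses that TEAD depletion increases. This mismatch is not established in MDCK, so test directly.
2. Combine wild-type YAP with TEAD or control shRNA, which leaves YAP's binding sites intact.
3. Treat vector cells likewise, to reveal baseline shifts.
4. Confirm lower CYR61 and ANKRD1, to show TEAD activity fell.
5. Score EdU. If YAP still boosts labelling after knockdown, withhold the term "TEAD-dependent".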